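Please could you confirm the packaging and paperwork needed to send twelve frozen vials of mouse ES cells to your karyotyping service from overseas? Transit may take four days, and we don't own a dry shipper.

I'm an AI assistant rather than the karyotyping service, so you'll need their confirmation before sending anything. You don't need a dry shipper, though, as cells normally travel well for four days on dry ice.

1. Ask the service whether they accept frozen vials, how many cells they need, and whether they require mycoplasma or mouse pathogen results. Send their submission form with a list of vials, culture conditions and any feeders.

2. Have them check import permits, and check your own export rules. Declare any bovine serum in the freezing medium, as it can trigger veterinary paperwork. Ask whether a material transfer agreement is needed.

3. Get your safety officer to confirm the classification. Non-infectious, unmodified mouse cells are generally not regulated as dangerous goods, but genetically modified lines may fall under UN3245.

4. Put the labelled cryovials in a sealed, leakproof secondary container with absorbent material, precooled on dry ice. Bury this in about 20 kg of dry ice in a thick polystyrene box with a cardboard outer, which allows some margin for delays. The box must be able to vent, and dry ice must never go inside the sealed container.

5. Mark the box "UN1845, Dry ice" with the net dry ice weight, a Class 9 label and both addresses. Repeat the dry ice details on the air waybill. Someone trained to ship it under IATA Packing Instruction 954 must prepare the parcel.

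6. Attach three copies of a pro forma invoice with a realistic value, any permits, and a signed letter describing the contents, for example "non-infectious mouse embryonic stem cells, for laboratory research only".

7. Dispatch on a Monday, avoiding holidays in both countries, and send the recipient the tracking number. Choose a courier that replenishes dry ice during customs holds.

Keep backup vials of every line. If delays beyond a week are plausible, hire a charged dry shipper from a specialist courier.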